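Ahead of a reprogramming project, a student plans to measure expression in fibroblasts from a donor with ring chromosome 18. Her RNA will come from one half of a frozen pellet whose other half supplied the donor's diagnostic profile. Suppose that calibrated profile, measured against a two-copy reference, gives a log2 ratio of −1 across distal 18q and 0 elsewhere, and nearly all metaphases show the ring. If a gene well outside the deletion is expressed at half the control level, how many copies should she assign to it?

The answer follows from which cells produced each measurement.

1. **Start with the signal.** A probe's calibrated signal is proportional to the amount of its target in the extracted DNA. Because that DNA is pooled from many cells, the signal reflects their mean copy number, C.

2. **Form the ratio.** The reference has two copies, so the ratio of sample to reference is C/2. The reported value is L = log2(C/2).

3. **Solve for dosage.** Rearranging gives C = 2 × 2^L. This number belongs to the cells that were sampled, at the time they were collected.

4. **Ask whether the RNA comes from that population.** This step can fail when a donor's profile is applied to iPSCs. In those cells, new losses and gains can appear along a ring chromosome even though the fibroblasts are stable and banding still shows a ring. Here, however, the RNA and the profiled DNA come from two halves of one fibroblast pellet. No reprogramming or further growth separates them, so the donor's profile already describes the material under study.

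5. **Insert the values.** Across distal 18q, C = 2 × 2^(−1) = 1. Elsewhere, C = 2 × 2^0 = 2. Banding adds the structural information that the dividing cells carry a ring.

6. **Place the gene.** Using the same genome build for both, compare its coordinates with the donor's breakpoint. It lies well within the region where L is 0, so its mean dosage is two.

7. **Interpret the RNA.** Expression per copy, relative to two-copy controls, is the expression ratio divided by C/2. That gives 0.5/1 = 0.5. Copy number does not account for the reduction, although this calculation cannot say what does.

She should use the donor's breakpoints as they stand and report reduced expression of a two-copy gene, with no further array.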